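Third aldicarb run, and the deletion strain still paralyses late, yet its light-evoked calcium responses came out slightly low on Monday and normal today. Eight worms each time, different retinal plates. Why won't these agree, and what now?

Most likely nothing is wrong. Three aldicarb runs make the resistance credible, while slightly low once and normal once is what eight worms per group can give when the calcium effect is small or absent. The assays also measure different things. Aldicarb integrates acetylcholine release over an hour or more, whereas peak muscle calcium can be normal even with a severe vesicle loading or priming defect, probably because the muscle becomes more excitable.

The explanations I'd consider, in order, are these:

1. Sampling noise and retinal differences explain the two days. Plot individual worms against their same-day controls. If the controls shifted too, suspect the plates or the rig, and if the groups overlap widely, Monday needs no further explanation.

2. The stimulus is too brief or too strong to reveal reduced release. Loading, priming and recycling defects can show as earlier fatigue under sustained light, presumably as usable vesicles run out. If you image muscle, hold the blue on for up to two minutes, divide each trace by its own peak, and compare the decline. Single worms fade much sooner than pooled ones, so choose the scoring window from a pilot. To avoid saturation, also find a light level that gives about half the maximal response in controls.

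3. The defect lies outside what you image. Calcium in the neurons can be normal when vesicle release is impaired, and muscle calcium is only an indirect measure of release. Run a levamisole assay, typically at 100 to 200 µM. Normal or increased sensitivity points to a presynaptic defect, while resistance points to the receptors or muscle.

For the next imaging round, pour one batch of retinal plates at your usual concentration, keep them dark, and put matched L4s of both strains on them overnight. Image about 15 to 20 worms per genotype on each of three days, interleaved and blind, with a few worms without retinal as a negative control. Test weak, intermediate and saturating pulses, then sustained light, choose your main measure beforehand, and include day in the analysis. A known release mutant, if you have one in that background, will show whether the assay can detect a defect.

If both peak and decline are normal, accept that result and confirm that the resistance belongs to the deletion by rescue or a second allele. Electrophysiology is then the direct test of release, and you would also need it to tell which step lies behind any early fatigue.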